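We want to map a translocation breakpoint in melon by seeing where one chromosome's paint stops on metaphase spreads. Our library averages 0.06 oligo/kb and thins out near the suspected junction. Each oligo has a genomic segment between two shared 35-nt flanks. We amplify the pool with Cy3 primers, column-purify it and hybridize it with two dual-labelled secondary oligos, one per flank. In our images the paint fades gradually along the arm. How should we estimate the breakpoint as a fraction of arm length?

A fading paint may mark where signal drops below detection, so brighten it before measuring. The way to do that follows from how the probe is made.

PCR yields two strands. One carries flanks A and B, and the other carries their reverse complements, A′ and B′. Each binds its own strand of the denatured chromosome, leaving its flanks exposed. There are therefore four kinds of binding site, and your secondaries fill two.

Each strand has one primer dye, and each bound secondary adds two:

Maximum dyes per strand = 1 + 2 × (flanks occupied).

Two secondaries give an average of three dyes, whereas four give five. You are forfeiting 40% of the theoretical maximum. Complementary secondaries can pair in solution, but when they are denatured with the probe, that pairing does not cancel the gain.

1. Take each flank sequence and drop the 2 nt beside the genomic segment to leave room for the dye.
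2. Order both 33-mers and both reverse complements with Cy3 at each end. Premix them as a 10 µM working solution.
3. Amplify with labelled 20-nt primers and column-purify. Skip single-strand preparation, which should add little brightness.
4. Add about 1 µL each of probe and premix to standard formamide, SSC and dextran sulfate mix, totalling 18–20 µL.
5. Denature everything together, apply it to the denatured slide, hybridize overnight at 37°C and wash normally.

Dye counts are ceilings, and experience across species is limited. Compare zero, two and four secondaries at identical exposure, expecting intensity to rise in that order, and titrate against background.

Once the sparse region paints reliably on a normal chromosome, divide the distance from centromere to paint boundary by arm length on the rearranged one. Repeats without oligos stay dark, so a boundary beside such a gap gives only an interval.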